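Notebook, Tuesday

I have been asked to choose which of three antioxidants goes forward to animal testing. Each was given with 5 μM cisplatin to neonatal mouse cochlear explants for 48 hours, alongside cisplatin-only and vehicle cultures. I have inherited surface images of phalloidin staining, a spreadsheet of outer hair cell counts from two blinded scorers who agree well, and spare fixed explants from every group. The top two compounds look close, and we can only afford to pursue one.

What did the scorers actually count? They counted bundles, and I need cells. Cisplatin can decapitate a hair cell, leaving its bundle and even its cuticular plate with no body underneath. Both scorers would accept that remnant, so their agreement doesn't help me.

With gentamicin at this exposure I could live with bundles, since only about one cell in fifty is affected. With cisplatin it is nearer one in fifteen. That is modest, but it could reorder two close candidates if one leaves more remnants. I need to see a body under every bundle I accept.

1. I'll stain the spare explants, vehicle included, with phalloidin and an antibody to myosin VIIa to show the bodies.
2. I'll take 220 μm stretches, 20% of the way from each end, keeping the regions apart because damage can vary along the cochlea.
3. I'll image from the bundles down through the bodies and go plane by plane. A projection could lend an orphaned bundle its neighbor's body.
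4. I'll keep three tallies: bundle with body, bundle only, and body only. Just the first counts as intact. The third gets its own column, as those cells may be damaged but alive.
5. For each group, I'll calculate 100 × mean intact count / mean vehicle intact count, and rank the compounds on that.
6. I'll also find d, the fraction of bundles with no body. Intact survival equals bundle-based survival × (1 − treated d) / (1 − vehicle d), which tells me how far each group was flattered.

Could I just take 7% off the spreadsheet? No, that figure is approximate, comes from one preparation and has an unclear denominator. If the staining fails, I'll report bundles remaining as a percentage of control, warn that this may modestly overstate survival, and leave the top two unranked. Even if it works, my recommendation must say that intact at fixation doesn't guarantee function or lasting survival.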